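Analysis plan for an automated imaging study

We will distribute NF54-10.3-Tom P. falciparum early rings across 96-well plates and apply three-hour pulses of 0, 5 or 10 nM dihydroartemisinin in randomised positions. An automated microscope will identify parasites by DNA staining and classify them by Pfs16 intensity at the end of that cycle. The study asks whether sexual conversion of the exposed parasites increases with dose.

The primary outcome will come from companion wells scored by Giemsa smear. This treatment raises same-cycle Pfs16 positivity while leaving gametocyte and reporter counts near control levels, and automating the scoring does not establish that the additional positives are converts.

After washout, companion wells will receive 50 mM N-acetylglucosamine from day 1. Their total parasitaemia will be measured that day, before rupture, and their gametocytes per red cell on day 4. We will define percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia and compare each dose with controls from the same plate. Gametocytaemia will also be tabulated to expose changes driven by the denominator. The report will note that converts killed while immature escape this count.

Imaging will provide a secondary outcome, using separate wells held in 80 nM ML10 from 30–35 hours until fixation at 48–53 hours after invasion. Positives will be expressed per parasite and per red cell.

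A dose trend found only by imaging will be reported as increased Pfs16 positivity, with conversion unconfirmed.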